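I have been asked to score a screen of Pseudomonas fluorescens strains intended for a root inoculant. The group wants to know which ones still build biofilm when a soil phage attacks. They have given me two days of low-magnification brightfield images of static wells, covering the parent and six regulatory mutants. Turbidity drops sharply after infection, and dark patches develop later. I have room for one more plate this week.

A dark patch in a lysed culture need not be held together by matrix. Cells that make none can still gather into large aggregates, perhaps pushed together by released polymers. My instinct is to threshold generously so that I miss nothing, but that could make the poorest biofilm formers look excellent.

So the spare plate must carry a matrix-null strain, with and without phage, beside the others for both days. A regulatory mutant will not do, and this species may need several synthesis pathways deleted. Support for the effect is narrow, so these wells will tell me whether it occurs here.

I will invert the images, normalize local contrast, blur, apply one threshold, and median-filter the mask. If the infected null forms objects larger than the parent's colonies, I will put an area ceiling between them and use it everywhere. Biomass will be the summed inverted intensity of what remains, with aggregates listed separately.

In held-out wells, the null should score near zero while merged colonies survive. I will check the ranking with a matrix stain, and rely on staining if sizes overlap.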